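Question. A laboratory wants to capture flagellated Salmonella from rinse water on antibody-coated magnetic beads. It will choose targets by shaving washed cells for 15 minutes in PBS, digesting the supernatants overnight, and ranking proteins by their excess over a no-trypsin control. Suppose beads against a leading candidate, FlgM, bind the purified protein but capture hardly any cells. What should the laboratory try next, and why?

Model answer. The ranking treats an untreated suspension as a measure of everything that a treated one would have shed anyway. That holds only if the treatment leaves release and recovery unchanged. Otherwise, free material can score as highly as attached material.

FlgM is a soluble regulator exported through the flagellum, and it is known to rank misleadingly in this assay. Washed cells held briefly in buffer give little or none unless trypsin is present. Flagellar damage might increase export, trypsin might free cell-associated protein, or peptides might pass through handling better than whole protein. None of these is established. Longer linkers or more FlgM antibody would therefore be an investment in a target never shown to be attached.

The laboratory should choose again, recognising that appearance only after trypsin does not place a protein on the surface, even when the control is thoroughly digested. It should divide the full list into anchored, secreted and cytoplasmic proteins, using ribosomal proteins and elongation factor Tu to assess lysis. FlgM should be reported as showing protease-dependent recovery. New targets should come from the anchored class, and each antibody should be tested on intact, unshaved cells before it is coupled to beads.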